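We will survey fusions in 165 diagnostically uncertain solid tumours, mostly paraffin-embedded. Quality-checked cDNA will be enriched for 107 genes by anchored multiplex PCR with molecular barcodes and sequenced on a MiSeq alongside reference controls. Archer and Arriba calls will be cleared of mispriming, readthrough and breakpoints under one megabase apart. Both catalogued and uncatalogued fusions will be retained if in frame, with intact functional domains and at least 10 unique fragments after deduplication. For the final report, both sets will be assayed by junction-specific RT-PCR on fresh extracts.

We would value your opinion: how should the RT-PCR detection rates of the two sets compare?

Anchored multiplex PCR attaches barcodes before amplification, so ten unique fragments ordinarily represent ten starting molecules sharing one junction. Could the uncatalogued calls still be laboratory chimeras? Random ligation and template switching mostly give scattered, weakly supported junctions, which would rarely recur that often while preserving both frame and domains. Your filters also remove the main recurrent artefacts, mispriming and readthrough, and few alignment errors should survive the same requirements.

I therefore expect both sets to be detected at high and broadly similar rates. Occasional failures in either will most likely reflect degraded RNA, low expression or primer design. Keep amplicons short, roughly 100 bases, and include a similarly sized housekeeping control for each extract.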